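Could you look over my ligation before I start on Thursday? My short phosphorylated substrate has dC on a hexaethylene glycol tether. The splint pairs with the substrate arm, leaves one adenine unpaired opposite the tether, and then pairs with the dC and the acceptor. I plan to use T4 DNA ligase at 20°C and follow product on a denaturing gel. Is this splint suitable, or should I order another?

Keep the splint you have and set up the ligation. Spacer composition becomes a serious problem when a long adenine run faces this tether: six adenines give roughly 10 to 40 times less product than six thymidines. Your splint leaves just one base unpaired, and at that length adenine ligates somewhat faster than thymidine. Swapping that base would gain you nothing.

Mix 3.3 µM phosphorylated substrate with 1.25 equivalents each of splint and acceptor, then add ligase to 4 µM. Check your buffer and hold ATP at or below 33 µM, because the customary 1 mM reduces yield and leaves adenylated intermediate. Run a parallel tube whose splint has a mismatch opposite the dC, so you can see whether joining depends on correct pairing.

Take samples at 2, 6 and 20 hours. In each lane, measure substrate, product and the adenylate, which runs about one nucleotide above substrate, and express product as a fraction of all three. Go ahead on Thursday with the single adenine.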